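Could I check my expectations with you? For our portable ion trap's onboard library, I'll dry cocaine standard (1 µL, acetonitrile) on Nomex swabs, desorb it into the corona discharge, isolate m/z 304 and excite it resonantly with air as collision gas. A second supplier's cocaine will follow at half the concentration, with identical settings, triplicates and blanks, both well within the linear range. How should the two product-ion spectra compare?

Let me start with what goes into the trap. Both standards give protonated cocaine at m/z 304, and that ion is the same whoever supplied it. Even if one is the hydrochloride and the other the free base, the isolated ion is identical. Isolation also discards impurities at other masses before excitation.

Resonant excitation should mainly drive off benzoic acid, a loss of 122, leaving a dominant product at m/z 182. There may be weaker ions at 150, 105 and 82, and perhaps 272 from loss of methanol, although the lightest ones will appear only if they are above your trap's low-mass cutoff.

I do wonder about the air. Nitrogen and oxygen are heavier than helium and transfer more energy per collision, so the fragment ratios could differ from those on a laboratory helium trap. But that would matter only if you were matching against that instrument's spectra. You are building an onboard library, and both standards meet the same gas at the same settings in the same trap. Whatever air does to one spectrum, it does to the other, so it doesn't affect this comparison.

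That leaves concentration. Within the linear range, half as much cocaine gives about half as many precursor ions. Each ion fragments through collisions with the gas, independently of how many other cocaine ions are present, so the proportions going down each pathway stay the same. The weakest peaks will just be a little noisier, and swab desorption will add some scatter to the absolute signal.

So the two spectra should show the same product ions in the same relative proportions, dominated by m/z 182, with the second at roughly half the absolute intensity. Normalised to the base peak, they should overlay within the scatter of your triplicates.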